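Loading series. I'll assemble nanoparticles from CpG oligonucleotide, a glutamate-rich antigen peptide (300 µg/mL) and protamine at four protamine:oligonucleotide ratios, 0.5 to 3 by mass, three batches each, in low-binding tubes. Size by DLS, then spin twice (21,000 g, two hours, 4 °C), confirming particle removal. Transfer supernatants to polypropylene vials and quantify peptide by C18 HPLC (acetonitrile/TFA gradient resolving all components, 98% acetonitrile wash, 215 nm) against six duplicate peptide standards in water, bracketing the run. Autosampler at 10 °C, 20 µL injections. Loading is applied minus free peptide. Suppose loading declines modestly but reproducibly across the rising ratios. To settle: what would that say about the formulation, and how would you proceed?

Charge balance gives us a starting point. The peptide and CpG are both negative, so we might expect more protamine to capture more peptide. However, protamine carries roughly five positive charges per kilodalton against three negative ones for CpG, putting neutrality near a mass ratio of 0.6, or higher once we count the peptide. Our upper ratios may therefore contain surplus protamine, which could hold peptide in soluble complexes too small to pellet. A real decline is plausible.

But we measure loading by subtraction, so anything that raises the supernatant signal looks like poorer loading. Residual particles are unlikely after two spins with confirmed removal, and chromatographic resolution argues against protamine contributing directly to the peptide peak. Vial adsorption should be minor near 300 µg/mL, although it matters more if little peptide remains free.

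Recovery through the column is less secure. TFA protonates the glutamates, which can make such a peptide aggregate and stay behind, and 98% acetonitrile may be a poor solvent for the deposit. Protamine could alter that loss or dislodge peptide left by earlier injections. Our standards contain no protamine, while its free concentration probably rises along the series. We could therefore get an apparent increase in free peptide that repeats in every batch, despite acceptable bracketing standards.

I would read the decline as unresolved, with a credible risk of analytical bias, though I am unsure that bias is the likelier cause. Before changing the formulation, we should make two checks. First, we run a known peptide concentration across the expected free protamine levels, without spinning, and compare recovery with the water standards. Second, we inject protamine alone after a high peptide standard and look for released peptide. If recovery is complete and that blank is clean, we can be reasonably confident that extra protamine leaves less peptide in the particles.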